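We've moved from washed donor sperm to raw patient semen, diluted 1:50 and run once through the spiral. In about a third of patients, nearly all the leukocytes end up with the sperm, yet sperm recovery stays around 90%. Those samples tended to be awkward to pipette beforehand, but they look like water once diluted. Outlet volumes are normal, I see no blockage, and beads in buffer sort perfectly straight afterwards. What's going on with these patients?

These patients most likely have hyperviscous or incompletely liquefied semen, which can defeat a single pass even at 1:50. The leukocytes shift into the sperm stream while sperm focus normally, so recovery still looks good. The mechanism is uncertain, but gel-like material may survive dilution and displace large cells from the inner wall, even when the liquid pours like water. Washing removed the seminal plasma from your donor samples, and the good bead runs show that the chip is fine.

The quickest test is to add fluorescent 10 µm beads to a bad diluted sample and rerun its sperm fraction several times, with a good patient's sample for comparison. If the beads go astray only in the bad one, then return to the inner wall on later passes, the fluid is responsible.

For the next samples, I'd do the following:

- Allow 30 minutes at 37 °C for liquefaction, extending to 60 if needed. Let a drop fall from a wide-bore pipette, and flag any sample that draws a thread longer than 2 cm.
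- Try four passes for flagged samples at your usual flow rate, rerunning the sperm fraction and discarding the waste. Expect little depletion from the first one or two, which seem mainly to break up or remove the gel so that later passes can sort. Count leukocytes and sperm after each to see how many passes your chip needs. An even split halves the volume each time, so start with enough to finish above your dead volume.
- If focusing doesn't recover, or you want a single pass, wash before sorting. Dilute in five to ten volumes of medium, spin at 300 to 500 g for 10 minutes, remove the supernatant and resuspend to your usual running volume. Repeat if still stringy.
- If you need to avoid centrifugation, try chymotrypsin or bromelain before dilution, checking that it doesn't affect motility or your downstream assay.
- If enzymes are unsuitable, compare 1:100 and 1:200 dilutions, accepting the larger volume and longer run. Dilution alone may not be enough.

Avoid forcing semen through a needle to thin it, because that damages sperm.

If beads sort properly on the bad sample's first pass, look at the sperm fraction under the microscope. Leukocytes caught in mucus strands call for washing and a 40 µm strainer. If they're free, confirm their identity with peroxidase or CD45 staining, since small immature germ cells look similar. For a precious sample that still won't separate, fall back on a 40/80% density gradient.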